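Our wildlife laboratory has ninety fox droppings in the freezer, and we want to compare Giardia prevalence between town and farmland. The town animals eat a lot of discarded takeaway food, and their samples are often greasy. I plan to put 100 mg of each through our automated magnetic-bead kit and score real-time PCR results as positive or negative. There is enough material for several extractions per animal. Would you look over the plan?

The greasy town samples stand out, because unequal PCR inhibition could masquerade as a habitat difference. Direct bead extraction can leave inhibitors in almost all fecal extracts, however, so treat both groups alike.

Try removing lipids before lysis. In a fume hood, add 1 mL of chloroform:methanol (2:1) to 100 mg of homogenized feces in a resistant tube. Mix hard for 30 seconds, vortex for 10, and spin at 2,000 rpm for 5 minutes. Send both liquids to halogenated waste, keeping any interface solids with the pellet. Dry for at least 10 minutes at 40°C, then extract. DNA mostly remains with the solids, and in cat samples the gain is around three to four cycles.

Performance on fox or frozen material is unestablished, so begin with washed and unwashed portions, including known positives. Add equal amounts of a foreign control DNA to extract and water reactions on one plate. Proceed if washing narrows their Ct gap without delaying the positives. Afterward, dilute or repurify any extract lagging water by over three cycles before scoring it negative.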